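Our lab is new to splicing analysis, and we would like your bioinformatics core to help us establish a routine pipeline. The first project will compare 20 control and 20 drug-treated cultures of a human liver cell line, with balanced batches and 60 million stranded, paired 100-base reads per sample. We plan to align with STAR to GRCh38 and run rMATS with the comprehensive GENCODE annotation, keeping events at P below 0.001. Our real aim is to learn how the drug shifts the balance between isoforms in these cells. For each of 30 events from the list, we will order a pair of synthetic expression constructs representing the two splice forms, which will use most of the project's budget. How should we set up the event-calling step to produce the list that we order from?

Twenty replicates per arm, balanced batches and deep stranded reads leave little concern about power or confounding. STAR and GRCh38 suit a human line. The harder issue is whether a significant event identifies two molecules worth synthesizing.

The P threshold alone cannot do that. If 100,000 events were tested, chance could supply up to about 100,000 × 0.001 = 100 calls. With this much replication, tiny real shifts will also pass. False discovery control and a minimum effect size address both problems.

Would those filters suffice? rMATS treats each event as a choice between two forms, whereas comprehensive GENCODE contains many overlapping, rare and incomplete transcripts. Inclusion evidence is pooled across junctions, so reads from a third isoform sharing just one junction can support a form that the cells barely make. A drug-induced change in promoter or terminal exon use could then resemble exon skipping. That error would recur in every replicate and could rank near the top. Switching to basic annotation would reduce it, but would also discard real forms.

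Even a correct local event does not specify a whole transcript, because short fragments rarely connect it to distant exons.

The recommended setup is therefore to keep STAR and rMATS with the comprehensive annotation, but treat the output as candidates. Use junction-only counts, FDR below 0.05 and an absolute inclusion change of at least 0.1. Require every junction defining each form to have its own support, say ten reads in most samples of the condition favoring that form. Both inclusion junctions of a cassette exon should shift concordantly, and the two forms should account for most reads at their splice sites. Merge overlapping events and rank by effect size.

This should very likely yield a more trustworthy list, although the drug may not provide 30 qualifying events. Before ordering, confirm the shortlisted pairs by long-read sequencing of targeted cDNA from both conditions, and design the constructs from the transcripts observed.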